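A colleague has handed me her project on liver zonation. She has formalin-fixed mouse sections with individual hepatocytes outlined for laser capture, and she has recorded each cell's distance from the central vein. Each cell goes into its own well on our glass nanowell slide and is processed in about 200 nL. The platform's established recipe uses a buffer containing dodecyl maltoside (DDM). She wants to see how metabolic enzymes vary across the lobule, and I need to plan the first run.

Is there any reason to alter the recipe? I know DDM can lower protein counts when microdissected fixed tissue is prepared in roughly 13 µL drops hanging from Teflon. There, little liquid touches the support, so the detergent probably has little loss to prevent. Even that finding varies between laboratories, and I would check it with a side-by-side test if we ever used that format.

These cells will sit in 200 nL on glass. There is much more surface for each unit of volume, and I have less than one cell's protein to lose. The usual case for DDM applies, so I am keeping it.

1. I will prepare the nanowells for capture as usual, reserving some for reagents alone and some for tissue-free membrane.
2. I will collect one hepatocyte per well, confirm its arrival under the microscope and log its area and position. Cells from different zones will be scattered across the slide so that edge effects cannot mimic zonation.
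3. I will dispense the established extraction buffer with DDM at its normal concentration, keeping the humidity high.
4. I will enclose the slide and run our validated heating programme to reverse crosslinks, then cool it and flag any wells that have dried.
5. I will add the platform's normal enzyme dose and digest in the humid chamber for the standard time.
6. I will acidify the digests and inject them in random order.
7. I will search with cysteine settings that match the recipe, then compare identifications and total signal with the blanks to exclude failed captures.
8. I will normalise the intensities and model each enzyme against distance from the central vein, allowing for cells that come from the same mouse.

I can book the dispenser and use the existing reagents.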